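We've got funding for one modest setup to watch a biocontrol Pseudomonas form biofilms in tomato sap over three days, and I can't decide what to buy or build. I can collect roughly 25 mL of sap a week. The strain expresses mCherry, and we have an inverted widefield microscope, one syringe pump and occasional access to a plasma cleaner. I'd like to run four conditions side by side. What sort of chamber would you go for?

I'd buy ready-made multichannel slides with glass coverslip bottoms, such as ibidi's six-channel format, plus a four-syringe rack for your pump. Four channels at 1 µL/min use about 17 mL in three days, leaving some sap for priming.

- Filter the sap at 0.2 µm, pool and freeze it, and check its background in the mCherry channel.
- Check attachment first, since bare glass can underestimate biofilm in sap. If cells grow but barely stick, mimic the vessel wall with a carboxymethyl cellulose-dopamine coating (20 mg/mL, alkaline, overnight at 37°C, then rinse). The conjugate takes a week to make and may not help your strain, so compare coated and bare channels.
- Let cells attach for an hour or two before starting flow.
- Use short, narrow tubing and bring the sap to run temperature first to limit bubbles.

That flow refreshes nutrients but gives very little shear. If you need xylem-like shear, make narrow PDMS channels and bond a batch when the plasma cleaner is free. If sap runs short, use a glass-bottomed 96-well plate with daily changes.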